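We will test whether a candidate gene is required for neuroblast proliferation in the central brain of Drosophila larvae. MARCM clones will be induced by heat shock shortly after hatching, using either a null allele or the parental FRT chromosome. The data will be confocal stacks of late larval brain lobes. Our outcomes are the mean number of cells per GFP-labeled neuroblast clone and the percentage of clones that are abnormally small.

The primary analysis will include only clones whose genotype has been confirmed independently of GAL4. GFP is insufficient because central brain neuroblasts can heritably silence intact tub-GAL80. The resulting lineages are labeled but heterozygous, and they pull both outcomes toward control values.

**Genotyping.** One channel will be reserved for a GAL4-independent marker distal to the FRT on the GAL80 arm. Recombinant clones lose it, whereas silenced lineages keep it. If no marker is available, we will stain for the gene product. We will not accept GFP intensity, lineage shape, another UAS reporter, or missing GAL80 RNA as evidence.

**Crosses.** Larvae will carry one GAL4 copy, since two increase background. Groups will be matched for GAL80 insertion, age, food, temperature, and genetic background, all of which can affect the comparison.

**Background.** We will count central brain neuroblast clones per lobe, including zeros, in unshocked siblings (b) and induced animals (m). The estimated false fraction is f ≈ b/m. Heat-shocked larvae lacking FLP will help separate silencing from real recombination caused by leaky FLP. Discs, optic lobes, and nerve cords will not serve as controls because their background is much lower.

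**Scoring.** Genotypes will be assigned blind to the phenotype scores. We will report the number of clones failing verification, and a normal appearance will never be grounds for exclusion.

**Fallback.** If verification proves impossible, each outcome will be adjusted as (observed − f × control)/(1 − f), with intervals from bootstrapping whole brains. This assumes that heterozygotes are normal and induction does not alter background, so it will appear beside the raw result as a sensitivity analysis.

**Interpretation.** A normal-looking share of labeled clones near f will be reported as compatible with full penetrance. We will consider redundancy, perdurance, or chance only once false clones are accounted for.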